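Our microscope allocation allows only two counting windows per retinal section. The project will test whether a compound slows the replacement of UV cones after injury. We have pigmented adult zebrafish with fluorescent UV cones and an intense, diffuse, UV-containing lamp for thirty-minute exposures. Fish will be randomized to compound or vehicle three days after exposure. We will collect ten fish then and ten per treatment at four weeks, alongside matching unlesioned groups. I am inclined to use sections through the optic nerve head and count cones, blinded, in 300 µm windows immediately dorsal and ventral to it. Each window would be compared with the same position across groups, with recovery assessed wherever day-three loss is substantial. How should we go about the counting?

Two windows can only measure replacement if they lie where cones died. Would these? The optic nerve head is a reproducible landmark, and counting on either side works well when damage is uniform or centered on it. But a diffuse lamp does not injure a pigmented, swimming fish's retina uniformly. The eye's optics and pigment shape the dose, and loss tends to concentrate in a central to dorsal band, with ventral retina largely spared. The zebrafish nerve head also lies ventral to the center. Moving dorsally from the nerve therefore takes me toward central retina, so that window has a good chance of lying in damaged tissue even if its partner shows little loss. Must I take this on trust? No, because the ten day-three fish and their unlesioned counterparts measure the loss at exactly these positions.

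Could an off-center landmark favor one treatment? I cannot see how. Fish are randomized after exposure, and every group is sampled at the same place. The true midpoint would matter for deciding which half of the retina suffers more, but I only need to find the same patch in each eye. The nerve head allows that even after the lesion has healed. Starting treatment on day three, after most of the killing, also makes protection unlikely to be confused with replacement.

I would go ahead with blinded counts in the two adjacent 300 µm windows, analyzing each separately against its unlesioned match and judging recovery where initial loss is substantial. I am confident that this placement will not bias the treatment comparison.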